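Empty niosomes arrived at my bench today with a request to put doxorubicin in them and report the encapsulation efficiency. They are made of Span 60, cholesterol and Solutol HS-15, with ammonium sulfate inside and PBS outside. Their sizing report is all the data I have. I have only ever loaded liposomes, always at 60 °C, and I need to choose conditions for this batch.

My liposome habit would work against me, because these membranes pass drug unheated and seem to lose their gradient when hot. The PBS should go too, as alkaline Tris roughly doubles apparent encapsulation. I will exchange into 0.1 M Tris, pH 9.0, immediately mix nine volumes with one of 1 mg/mL doxorubicin, and allow about an hour in darkness at room temperature. Some drug associates even without a gradient, so I need a control with Tris on both sides. This advice is only lightly tested, so one portion gets my usual treatment.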